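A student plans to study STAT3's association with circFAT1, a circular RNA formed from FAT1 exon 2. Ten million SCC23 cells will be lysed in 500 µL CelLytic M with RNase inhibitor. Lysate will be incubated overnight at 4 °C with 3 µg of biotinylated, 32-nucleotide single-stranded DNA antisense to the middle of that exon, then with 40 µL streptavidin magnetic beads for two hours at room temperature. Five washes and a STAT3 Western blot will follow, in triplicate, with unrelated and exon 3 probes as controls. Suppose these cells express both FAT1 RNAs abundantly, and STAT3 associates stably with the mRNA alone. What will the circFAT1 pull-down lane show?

Since STAT3 does not associate with circFAT1, one would expect the circFAT1 pull-down lane to be blank.

That expectation requires the probe to recover only the circle. Could STAT3 arrive on the DNA probe itself, or on something else it captures? Direct binding is unlikely to contribute much, because STAT3 prefers specific double-stranded sites, and the unrelated probe reports general stickiness. Capture of another RNA is the real problem. The middle of exon 2 has exactly the same sequence in circFAT1 and linear FAT1 mRNA. The mRNA is abundant, the probe is in large excess, and mild lysis and washing should preserve a stable RNA-protein complex.

The lane will therefore show a STAT3 band at about 88 kDa, carried down by the mRNA and easily mistaken for circFAT1 binding. The unrelated probe should be negative, while the exon 3 probe should also recover STAT3, pointing to the linear transcript. To test the circle, the student should use a probe spanning the back-splice junction and confirm by RT-qPCR that it recovers circFAT1 without the mRNA.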